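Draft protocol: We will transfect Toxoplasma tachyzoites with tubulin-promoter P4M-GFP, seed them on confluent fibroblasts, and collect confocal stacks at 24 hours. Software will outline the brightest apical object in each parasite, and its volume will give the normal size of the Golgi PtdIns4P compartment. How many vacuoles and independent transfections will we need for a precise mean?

Comments: Every cell contributing to this "normal" value contains a reporter that grips part of its working machinery. Reporters can remodel what they mark, and replication only makes the altered value more precise. In squid, a fluorescent signalling sensor can turn one bacterial strain's large clumps into small, loose groups, possibly because that strain makes so much of it.

Your outlined object is similarly at risk. Strongly expressed P4M induces an apical cluster of small vesicles holding dense granule cargo, probably by sequestering PtdIns4P. The parasites grow normally, so you could measure that cluster and call it Golgi without any warning. Settle its identity before the sample size.

1. Switch to the weaker binder GOLPH3, and bin cells by total fluorescence.
2. Co-stain for the cargo GRA3 and the trans-Golgi marker TgSORTLR.
3. Score cargo as dispersed, clustered or absent beside probe-free parasites, using at least 50 vacuoles per group in each of three replicates.
4. Estimate volumes, and the variance that sets your final sample size, only from bins whose cargo matches the probe-free pattern.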